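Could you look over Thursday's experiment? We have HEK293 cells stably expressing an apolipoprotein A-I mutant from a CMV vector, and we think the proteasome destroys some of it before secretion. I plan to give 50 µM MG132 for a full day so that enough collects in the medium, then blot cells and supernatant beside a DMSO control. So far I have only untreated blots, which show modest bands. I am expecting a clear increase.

Be prepared for weaker bands in both fractions. That much MG132 for that long can deplete even a CMV-driven transcript, cutting protein severalfold despite blocked degradation. The evidence is limited and some cells respond in the opposite direction, so check yours.

First, pilot 1–10 µM for 2–8 hours with matched DMSO. Take the mildest condition that builds up polyubiquitin without reducing viability or transgene mRNA. Improve detection in the medium instead of waiting a day.

Most importantly, pair every blot sample with RT-qPCR. Treat the RNA with DNase, include controls lacking reverse transcriptase, verify stable reference genes at equal input, and calculate 2^(−ΔΔCt). Blot the insoluble pellet as well as cells and medium.

More protein with unchanged mRNA fits your hypothesis. If both decline, the blot cannot answer your question, and you need a short chase. An unrelated reporter in the same vector will help reveal a promoter-level or global effect. Finally, look for slower protein loss in viable cells with both MG132 and epoxomicin.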